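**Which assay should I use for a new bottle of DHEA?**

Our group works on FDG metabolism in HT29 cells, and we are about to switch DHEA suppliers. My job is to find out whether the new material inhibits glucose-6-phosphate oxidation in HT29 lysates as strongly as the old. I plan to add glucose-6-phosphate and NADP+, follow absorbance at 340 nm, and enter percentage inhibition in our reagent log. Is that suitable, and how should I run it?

Yes, that is the right assay.

Trouble arises when people use it to predict what FDG will do in living cells. In intact HT29, DHEA and G6PDi-1 push up FDG uptake and the share of oxidised products, although without drugs that share drops after G6PD knockdown and barely responds to H6PD knockdown. Results are mixed across labs, so anyone making an FDG claim should check the drug's direction with tracer in their own cells and identify the enzyme by separate, confirmed knockdowns.

Your log entry concerns oxidation of the natural substrate in lysates, which is exactly what you are measuring. Here is how to do it.

1. Make one batch of clarified lysate, keep it on ice and measure its protein concentration.
2. Dissolve the old and new DHEA at the same concentration in the same solvent.
3. Set up replicate wells with equal amounts of lysate, buffer and NADP+. Add vehicle, old DHEA or new DHEA, keeping the solvent concentration constant. Include 100 µM and several lower concentrations, since a strong dose can hide a difference in potency.
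4. Prepare matching blanks without glucose-6-phosphate.
5. Start the reactions with glucose-6-phosphate and follow NADPH formation at 340 nm at a constant temperature.
6. Take the initial linear slopes and subtract the blanks. If the traces bend early, dilute the lysate and repeat.
7. Calculate percentage inhibition as 100 × (1 − DHEA rate / vehicle rate).

Expect 100 µM to remove most of the activity. Here a slower rate means inhibition, just as you would normally read it, and you need neither tracer nor siRNA. If the two bottles agree within your usual replicate variation, log the values and accept the new one.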